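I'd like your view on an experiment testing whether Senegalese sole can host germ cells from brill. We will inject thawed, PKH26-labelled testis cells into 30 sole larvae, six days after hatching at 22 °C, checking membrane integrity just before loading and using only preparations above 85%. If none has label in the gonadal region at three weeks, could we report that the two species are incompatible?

Most reviewers would first ask whether thawing destroyed the cells, but your integrity check covers that.

My concern is that a general claim would rest on a single, very early moment in the host's life. Youth may reduce rejection, yet a growing tissue may also accept a graft at one stage and largely fail to at another. A negative obtained at the wrong time says little about what is possible.

Even sole cells incorporate in only about 10% or fewer of six-day sole larvae, perhaps because the gonad's receptive period is still ahead. With a true rate of 5%, you would find no positives among 30 about one time in five, and more often once deaths reduce the sample. You might abandon a usable pairing.

Give the brill cells the best-known opportunity by injecting when the sole are just beginning metamorphosis, about day 10 and 5.2 mm in your water. Confirm the stage daily and avoid fully settled larvae. Use several spawns, and give a parallel group sole cells, which should colonise about a quarter. The best timing for brill cells is unknown, so if they alone fail, report no detectable incorporation at a stage that accepts the host's own species.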